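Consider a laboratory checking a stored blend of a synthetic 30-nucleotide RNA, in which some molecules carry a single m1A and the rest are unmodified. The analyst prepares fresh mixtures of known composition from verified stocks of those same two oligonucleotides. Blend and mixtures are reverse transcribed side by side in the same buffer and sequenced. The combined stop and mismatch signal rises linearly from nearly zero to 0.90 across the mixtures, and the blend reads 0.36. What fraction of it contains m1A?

The usual approach is to read occupancy off the standard curve, which can badly underestimate it when short oligonucleotides stand in for native RNA. Reverse transcriptase may copy m1A as an ordinary A more often in the native molecule, despite matching flanks, so a weaker signal need not mean less methylation.

Here, however, the standards and the unknown are the same molecules, copied under the same conditions. Detection has been calibrated at the very site being measured, and the curve applies directly. The modified fraction is 0.36/0.90, or about 40%.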